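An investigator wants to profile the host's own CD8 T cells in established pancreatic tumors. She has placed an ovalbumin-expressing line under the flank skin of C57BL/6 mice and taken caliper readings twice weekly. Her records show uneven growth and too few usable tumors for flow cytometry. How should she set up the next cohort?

Give each mouse one 200 µg intraperitoneal dose of depleting anti-CD8, such as clone 2.43, on the day you inject 2.5–5 million cells subcutaneously. The early CD8 response can slow or reject even an enlarged inoculum, and removing it briefly can let every graft establish.

The readout survives this treatment. By about three weeks, CD8 cells have recovered, infiltrate abundantly and express exhaustion markers, probably because tumor antigen outlasts the antibody. Confirm depletion in blood within a few days, then follow recovery weekly with a staining antibody that the dose does not block. After recovery, measure CD8 cells per gram, multimer binding, PD-1, CD39, LAG-3 and TIGIT. Test function by peptide-stimulated interferon gamma.

If immunotherapy follows, treat undepleted controls too, and stain tumor-specific CD8 cells in both groups for CD103. Briefly blocking the implantation response can prevent later cures by radiation plus anti-CTLA4, although starting that combination three weeks after anti-CD8 is untested.

The method rests on one model in one laboratory, so pilot a new line against an isotype control.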